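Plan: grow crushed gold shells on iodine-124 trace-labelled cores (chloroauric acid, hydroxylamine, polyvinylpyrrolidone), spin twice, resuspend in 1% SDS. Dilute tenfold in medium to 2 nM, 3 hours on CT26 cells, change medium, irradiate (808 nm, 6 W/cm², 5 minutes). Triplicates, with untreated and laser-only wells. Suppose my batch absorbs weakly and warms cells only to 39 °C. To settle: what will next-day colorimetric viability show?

Five minutes at 39 °C will not kill CT26 cells, so heating alone predicts nearly full viability. I need to check what else reaches the wells, though.

Could the particles themselves be toxic? Gold coated with polyvinylpyrrolidone is generally well tolerated, and two spins remove most leftover reagents. Iodine-124 would need to deliver a dose of at least several grays to lower viability much by the next day, which is unlikely from a trace label and a 3-hour exposure.

The resuspension liquid is a much larger problem. Diluting 1% SDS tenfold leaves 0.1%, or about 3.5 mM, and it is added after the spins, so nothing removes it. Mammalian cells are typically killed at roughly 0.01–0.02%. Serum albumin binds some detergent, but ordinary 10% serum is unlikely to protect against this excess. Membranes should dissolve well within 3 hours, and changing the medium cannot reverse that. Neither the untreated nor the laser-only wells contain SDS, so the killing would look photothermal.

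I expect viability near the assay blank in the particle-treated wells, with untreated and laser-only wells near 100%. The cause will be detergent lysis before irradiation, which I could confirm under the microscope before using the laser. I would wash the particles into an SDS-free vehicle, check that they remain dispersed, and add particles-without-laser and matched final-supernatant controls. With the detergent removed, this weakly heating batch should leave viability close to control levels.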